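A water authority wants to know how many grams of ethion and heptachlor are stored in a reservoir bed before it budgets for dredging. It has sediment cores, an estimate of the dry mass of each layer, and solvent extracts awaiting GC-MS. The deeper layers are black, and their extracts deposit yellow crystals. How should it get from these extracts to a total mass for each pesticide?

The yellow crystals suggest elemental sulfur, whose removal puts a recovery factor into the inventory.

Suppose an extract contains concentration C and cleanup preserves a fraction R. With internal standard added afterward, the normalized response is y = kRC, where k is the calibration slope. An untreated portion of the same standard solution gives y₀ = kC. Hence R = y/y₀, or 100y/y₀ as a percentage.

Leaving extraction losses for separate assessment, the inventory is:

Mass = Σ (layer dry mass × measured dry-weight concentration ÷ R).

Assuming R is 0.3 when it is really 0.9 therefore triples the answer. That mistake is easy to make, because EPA Method 3660B warns that copper degrades both pesticides. But the warning concerns fine powder. Reaction occurs at the metal surface, and spheres of diameter d and density ρ have an area per unit mass of 6/(ρd). Grains ten times wider expose a tenth as much.

This probably explains why coarse granules give R near 0.85–0.9 in solvent for both compounds, despite their different chemistry. They are also no harsher overall than tetrabutylammonium sulfite. Geometry has not been separated from rinsing and temperature, so keep every step:

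1. Treat high-purity, 10–40 mesh copper with concentrated hydrochloric acid.
2. Wash it with ultrapure water, then methanol, then dichloromethane, three times apiece.
3. Add half a teaspoon at a time until new granules remain untarnished.
4. Leave the extracts in the refrigerator overnight, topping up if more tarnish forms.
5. Measure R in triplicate alongside a treated blank. If it is far below 0.8, investigate particle size, acid carryover and dose.

Solvent values are thinly supported and do not establish recovery from sediment extracts. For the inventory, spike real extract at a realistic level and use R = (spiked result − unspiked result)/amount added. Verify that the sulfur peak at m/z 64 and 256 is gone before summing the layers.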